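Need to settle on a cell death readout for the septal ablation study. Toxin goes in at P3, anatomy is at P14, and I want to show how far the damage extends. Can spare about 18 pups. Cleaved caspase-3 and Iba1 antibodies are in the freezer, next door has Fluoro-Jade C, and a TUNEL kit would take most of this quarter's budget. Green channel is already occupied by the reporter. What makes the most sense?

I'd use cleaved caspase-3 with Iba1 across the first week after toxin, in red and far-red, and skip the TUNEL kit. Timing matters most, because dying cells in neonatal brain are cleared quickly and little will remain by P14. Caspase-3 shows where cells are dying, while the microglial response lasts longer and helps outline the affected area.

Assuming this is diphtheria toxin or something similarly paced, off-target death can peak briefly five or six days after dosing, though your line may differ. Daily sampling would spread 18 pups too thin, so I'd collect at P4, P6, P8 and P9, with two ablated pups and two controls at each age, spread across litters. Controls need the same injection and must be age matched, since normal developmental apoptosis and amoeboid microglia in the nearby white matter can both resemble damage. For a DTR model, use toxin-injected littermates lacking the receptor, and take the last two pups undosed at P3 to map the reporter. Even faintly labelled populations are possible targets, and their label may be gone by P14. For a fast excitotoxin, shift collection to about 8, 24 and 72 hours.

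Cut 40 µm sections and stain every fourth through the septum and beyond, including the diagonal band, striatum, any needle track and anywhere labelled at P3. Start around 1:400 for caspase-3 and 1:1000 for Iba1. Check the host species first, as both are often rabbit, in which case use adjacent series. Plot caspase-positive cell density against distance from the target, scoring reporter-positive and reporter-negative cells separately, though dying cells can lose their reporter.

At P14, count surviving reporter cells in your existing anatomy cohort, adding Nissl or NeuN for neighbouring tissue. That gives you the final extent of loss, which Iba1 alone can overstate.

Fluoro-Jade C is green and less dependable in neonates, so I'd only borrow it if you suspect caspase-independent death, after checking on a spare section that the pretreatment eliminates your reporter signal. TUNEL becomes worth buying if cells clearly disappear and neither stain catches them. Run the first litter before committing the rest, so you can still move the time points.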